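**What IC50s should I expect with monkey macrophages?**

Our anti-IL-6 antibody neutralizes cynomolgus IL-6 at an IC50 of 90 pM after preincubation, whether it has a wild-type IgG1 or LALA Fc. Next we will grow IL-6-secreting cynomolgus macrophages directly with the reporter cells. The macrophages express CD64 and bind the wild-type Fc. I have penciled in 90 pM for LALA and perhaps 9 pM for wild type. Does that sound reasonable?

**Best answer:** Move both guesses up tenfold, to roughly 900 pM for LALA and 90 pM for wild type. Preincubation gave your antibody a head start. In shared wells, it must catch fresh, locally concentrated cytokine for hours. Holding antibody on CD64 seems to cancel that disadvantage, leaving wild type about where it began, while LALA bears the full cost.

Allow for a twentyfold rise and titrate from about 200 nM. The pattern rests on limited human IL-23 evidence, so measure your own shift against premixed medium from those macrophages.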